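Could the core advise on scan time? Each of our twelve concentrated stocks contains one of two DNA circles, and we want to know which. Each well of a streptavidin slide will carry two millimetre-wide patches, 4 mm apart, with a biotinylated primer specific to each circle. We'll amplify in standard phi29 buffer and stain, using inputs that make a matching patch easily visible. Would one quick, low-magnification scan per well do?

You are growing signal on a surface, where individual products can spread and become hard to score. In standard buffer on these slides, rolling circle products turn faint and irregular, probably by adhering to the coating, so spot counters miss some and split others.

That may well happen in your wells, but it matters when the answer rests on individual spots. Yours rests on which patch lights up. Spreading over micrometres can't move signal to a patch millimetres away, and your inputs make the whole patch visible.

Keep your mix as it is and book one short session. We'll take a single overview of each well and identify the stock from the position of its bright patch.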